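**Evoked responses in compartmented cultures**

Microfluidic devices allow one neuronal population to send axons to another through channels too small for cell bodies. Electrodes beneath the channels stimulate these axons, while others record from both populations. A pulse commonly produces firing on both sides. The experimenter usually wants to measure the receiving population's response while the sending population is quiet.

The first instinct is to apply tetrodotoxin to the sending side. However, this can abolish most evoked responses, probably by reaching the stimulated axons despite opposing flow. Spontaneous firing on the receiving side may still appear normal.

Block the sending population's excitatory synapses instead, using 50 µM each of CPP and CNQX, which leave axons excitable. Keep the receiving fluid 2 mm higher and wait 20 minutes. Because evidence is limited and some networks rely on other transmitters, check that sending responses cease and receiving responses continue.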